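Within minutes, fly larvae begin abandoning yeast heavily contaminated with Erwinia, provided that it rests on nutrient agar. On agarose they remain, probably because the bacteria lack the nutrients to produce a deterrent. Every replicate plate can agree and still miss the behaviour.

Retinal pigment cells under red light are similarly deceptive. Their nitric oxide signal climbs in buffer containing pyruvate and stays flat without fuel, perhaps for respiratory reasons. Both assays lose a real effect when the surroundings are made too spare.

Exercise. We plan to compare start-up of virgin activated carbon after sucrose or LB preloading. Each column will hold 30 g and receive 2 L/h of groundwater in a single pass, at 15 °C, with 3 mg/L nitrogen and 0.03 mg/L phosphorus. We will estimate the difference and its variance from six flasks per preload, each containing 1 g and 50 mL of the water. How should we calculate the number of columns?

Solution. A power calculation borrows its effect from the pilot, along with any starvation in it. The flask matches the agarose and the empty buffer, except that its likely deficit is mineral. It contains only 0.15 mg nitrogen and 0.0015 mg phosphorus. Sucrose will read low beside LB, which carries both, so the estimate may even have the wrong sign. Extra flasks would only make it more precisely wrong.

Sufficiency has to be reckoned across the entire feed. Over eight days, 12.8 L pass each gram, supplying about 38 mg nitrogen and 0.38 mg phosphorus, more than the estimated demand of 1.2 and 0.26 mg. Sucrose adsorbs strongly, and under these conditions can give several times LB's biofilm. Pilot in small columns at the same flow per gram, loading 10 mg substrate carbon per gram, or 24 mg as sucrose. Count attached cells at the transient peak near day eight, and calculate replication from that difference and the variation between columns.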